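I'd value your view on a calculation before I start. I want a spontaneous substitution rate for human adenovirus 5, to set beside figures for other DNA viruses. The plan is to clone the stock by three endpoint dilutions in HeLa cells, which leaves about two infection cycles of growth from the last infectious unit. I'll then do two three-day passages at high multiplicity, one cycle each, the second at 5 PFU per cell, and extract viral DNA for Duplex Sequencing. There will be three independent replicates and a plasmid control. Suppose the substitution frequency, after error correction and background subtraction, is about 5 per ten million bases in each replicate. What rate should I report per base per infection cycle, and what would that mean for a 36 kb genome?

Let's draw the timeline first. The last endpoint dilution resets the population to one founding genome, so we count about two cycles of outgrowth plus two passages, making four. Each cycle adds roughly the mutation rate to the mutant frequency, provided that mutants are carried forward about as well as their parent.

That brings us to selection, which could remove harmful mutations before we sequence them. There is little opportunity here. At 5 PFU per cell, about 97% of infected cells receive more than one infectious unit, so defective proteins can usually be complemented. Mutations arising in the final cycle have barely been tested at all. Most purging would happen during the early outgrowth. If we suppose, roughly, that 40% of substitutions are lethal and that all of those from the first two cycles disappear, we lose 20% of the total. Even losing them from three cycles costs only 30%. We would need a severalfold bias to alter a comparison among DNA viruses, so selection should leave both the magnitude and the broad spectrum intact.

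The other uncertainty is our cycle count. If the true number were three or five, we would get about 1.7 or 1.0 × 10⁻⁷, which leaves the interpretation unchanged. Each infection cycle includes multiple rounds of genome copying, so we should compare with other rates expressed per cell infection.

We therefore divide 5 × 10⁻⁷ by four and report about 1.3 × 10⁻⁷ substitutions per base per infection cycle. Multiplying the unrounded value by 36,000 bases gives about 0.0045 substitutions per genome per cycle, or one new substitution in roughly every 220 progeny genomes. That sits within the usual range for DNA viruses, roughly 10⁻⁸ to 10⁻⁶ per base per cell infection, and we can report it with the four-cycle assumption stated.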